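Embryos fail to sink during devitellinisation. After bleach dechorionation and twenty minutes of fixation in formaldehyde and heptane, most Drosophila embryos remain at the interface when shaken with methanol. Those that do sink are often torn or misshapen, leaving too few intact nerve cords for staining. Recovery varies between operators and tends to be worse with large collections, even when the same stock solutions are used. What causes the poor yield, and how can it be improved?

The likeliest cause is too many embryos per tube, together with leftover aqueous fixative. Devitellinisation depends on abrupt exposure to nearly pure methanol, and both problems would explain the variation with operator and collection size.

1. Overloading limits both fixation and methanol access. Use no more than about 50 µl of embryos per 1.5 ml tube, or a single layer at the interface. Split large collections or use glass scintillation vials with 5 ml of each phase.

2. Residual fixative dilutes the methanol. Remove the entire lower phase, finishing with a fine tip, and leave the heptane. Add at least an equal volume of fresh methanol and immediately shake hard for 30 to 60 seconds. If the phases merge, add heptane.

3. Poor mixing during fixation leaves embryos soft, which would explain the tearing. Use 4% formaldehyde with an equal volume of heptane for 20 to 25 minutes, shaking fast enough to mix the phases. Gentle rocking is often insufficient.

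4. Incomplete dechorionation blocks fixation and membrane rupture, especially in clumps. Swirl in fresh 50% household bleach for two to three minutes, until the dorsal appendages disappear under the microscope. Rinse thoroughly and blot the mesh before transfer.

To distinguish these, check dechorionation first, then have one person process a small and a large portion of the same collection, removing the aqueous phase completely from both. If only the small one works, loading is responsible. If both work, the original problem was probably carryover or shaking. If both still tear, improve the mixing and replace the formaldehyde. Expect most embryos to sink, though never all.

Embryos left at the interface can sometimes be recovered with fresh methanol and another shake, but keep them separate because their morphology is often poorer. For precious samples, skip methanol and peel fixed embryos by hand with a needle, on double-sided tape under PBS.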